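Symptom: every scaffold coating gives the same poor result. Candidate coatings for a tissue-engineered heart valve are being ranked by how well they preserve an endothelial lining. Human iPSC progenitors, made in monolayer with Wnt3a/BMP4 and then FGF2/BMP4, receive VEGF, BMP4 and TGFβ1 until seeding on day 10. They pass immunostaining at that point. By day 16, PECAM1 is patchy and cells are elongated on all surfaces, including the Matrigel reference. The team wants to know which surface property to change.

Deterioration on the Matrigel reference points toward the cells themselves. Their specification included BMP4 and TGFβ1, which probably set off a mesenchymal shift that staining at seeding can miss. Reformulating coatings is unlikely to help while that shift obscures their differences.

**Correct the cell supply first.** Make a fresh batch, omitting BMP4, TGFβ1 and FGF2 after day 4. Plate progenitors at 100,000 cells/cm² on Matrigel in E6 containing 100 ng/mL VEGF-165, with 10 µM Y27632 during the first 24 hours. Replace the medium every two days. After seeding, keep all surfaces in 100 ng/mL VEGF, since it is unknown whether less will do.

**Confirm the repair.** Sample reference wells on days 10, 13 and 16. They should stay cobblestoned, hold PECAM1 and nuclear NFATC1, and show little increase in COL1A1 or POSTN. Rank coatings only once the reference passes at the final time point.

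**Know the limits.** Outcomes are inconsistent between laboratories, and this recipe is unproven on scaffolds or beyond day 16. Repeat the check for your own line and test duration.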